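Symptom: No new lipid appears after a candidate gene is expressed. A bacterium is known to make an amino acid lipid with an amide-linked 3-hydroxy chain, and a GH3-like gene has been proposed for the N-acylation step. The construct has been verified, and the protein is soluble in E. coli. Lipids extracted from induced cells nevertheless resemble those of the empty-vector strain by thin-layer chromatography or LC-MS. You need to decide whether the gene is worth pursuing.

Possible cause: The enzyme may be active but unable to make detectable product inside cells. Limited free fatty acid is suspected, though not established. Supplementing the medium may fail because E. coli channels the acid into acyl-CoA.

Remedy: Move the assay into crude lysate, and begin there with future candidates. Test palmitate and the expected hydroxy acid separately, because the acid found in the finished lipid can give much the weaker signal.

Dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100, then sonicate in Tris for 20 minutes. Make up to 200 µL with 100 µL extract (about 1.5 mg/mL protein), 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and the amino acid, for which 1 mM is an untested starting point. Allow 30–60 minutes at 30°C, extract by Bligh–Dyer and pool replicates for LC-MS.

Check: Expect a neutral mass 18.011 below the sum of the two substrates. The peak should depend on the gene, ATP, magnesium and fatty acid. These conditions derive from just one enzyme, so try other chain lengths and amino acids before giving up.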